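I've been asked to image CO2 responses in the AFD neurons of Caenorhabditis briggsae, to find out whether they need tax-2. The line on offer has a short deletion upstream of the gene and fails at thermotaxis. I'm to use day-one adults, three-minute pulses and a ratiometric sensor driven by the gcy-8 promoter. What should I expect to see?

My first thought is a flat line, but nobody has measured how completely this gene is off. Something turned down can leave enough to do the job, which then seems not to need it. I remember that software set to erase natural variation from the vowels a speaker hears can leave much of it intact, probably through imperfect tracking.

The upstream deletion is my zero setting, and I could wrongly call any surviving response independent of TAX-2. In C. elegans, the promoter allele p694 actually enhances AFD's late rise, while the null ot25 loses it. Neither silences the cell, and the disagreement is unexplained. I can only suspect something similar in briggsae.

So I'll expect that some response may remain, and obtain a coding null to image alongside. I'll score any dip, late rise and removal spike separately, with windows set from wild type. Since the elegans null dims gcy-8 sensors, I'll genotype dim animals too, and check that a normal-sized change would exceed my noise.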